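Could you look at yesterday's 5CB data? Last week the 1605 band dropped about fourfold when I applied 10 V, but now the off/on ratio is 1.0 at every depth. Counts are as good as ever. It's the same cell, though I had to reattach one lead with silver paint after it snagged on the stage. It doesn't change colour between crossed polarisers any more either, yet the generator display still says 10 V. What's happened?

Almost certainly the voltage is no longer reaching the liquid crystal, and the repaired lead is the prime suspect. I only have your description, but the missing colour change independently shows that the cell isn't switching, while good counts suggest the Raman is fine. The generator displays its setting, not the voltage at the cell.

In order of likelihood:

- The joint is open. The paint may have cracked, stayed wet or landed on bare glass, or the snag may have broken the wire or scratched through the ITO. Remake it on fresh ITO of the inward-facing coated surface and let it dry fully.
- Paint has bridged the two electrodes at the cell edge. Remove the excess with a scalpel and a barely damp swab, keeping solvent away from the gap.
- The output is disabled or a cable is faulty. Check the output button and swap the cable.

To tell them apart, apply 10 V at 1 kHz and measure the AC voltage on the exposed ITO of the two plates, beyond the paint. If it is missing, unplug the cell and measure the resistance. Each lead to its own ITO should read tens to hundreds of ohms, perhaps a few kilohms, and an open reading identifies the bad connection. Lead to lead should read megohms or over range, so a low value means a short. If both pass, check the generator and cable.

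If the full voltage is on both ledges, look for a crack isolating the ledge from the active area. Try contacting elsewhere on that plate with a clip or conductive copper tape, and replace the cell if that fails.

Confirm that the colour change is back before repeating the depth scan, and treat yesterday's data as zero-field measurements. Once it works, put epoxy over the joints and tape the leads to the holder so that the next snag doesn't pull on the contact.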